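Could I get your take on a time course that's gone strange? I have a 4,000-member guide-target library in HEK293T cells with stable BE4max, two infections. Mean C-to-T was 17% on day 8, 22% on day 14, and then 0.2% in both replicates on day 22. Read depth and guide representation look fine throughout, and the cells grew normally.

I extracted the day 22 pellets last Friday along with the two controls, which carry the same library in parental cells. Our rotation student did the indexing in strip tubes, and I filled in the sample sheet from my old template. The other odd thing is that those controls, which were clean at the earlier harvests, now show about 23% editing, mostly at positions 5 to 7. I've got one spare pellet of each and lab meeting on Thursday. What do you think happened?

Your day 22 samples and controls were almost certainly swapped. The controls show the editing level and window expected of BE4max, while 0.2% looks like parental background.

- The old sample sheet is my first suspect. Compare it with the indexes actually used, then correct it and demultiplex again.
- A reversed strip or mislabeled extraction is next. PCR the four genomic DNAs for BE4max. Positive controls put the swap at extraction, whereas correct identities put it downstream, so redo the library PCRs.

If that doesn't settle it, extract half of each spare pellet, check for BE4max and resequence. Don't relabel on the editing results alone. For Thursday, show days 8 and 14, with day 22 flagged as a probable swap unless you've confirmed it.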